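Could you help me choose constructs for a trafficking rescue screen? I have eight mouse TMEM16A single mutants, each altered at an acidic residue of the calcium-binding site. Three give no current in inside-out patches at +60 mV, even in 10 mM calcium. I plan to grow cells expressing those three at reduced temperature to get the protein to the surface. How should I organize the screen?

First check that they need rescuing, because a damaged site can leave surface channels shut even in 10 mM calcium. Use the activator these mutations affect least, regardless of its wildtype potency. Cadmium is about 1,000-fold weaker than calcium on wildtype, yet opens mutants that calcium and strontium cannot, with no introduced cysteine. End each recording with 10 mM CdCl₂ without chelators, checking washout and untransfected patches. Responders already reach the surface and have impaired calcium activation. Keep only nonresponders as candidates, and confirm their location by surface labeling, since silence is inconclusive.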